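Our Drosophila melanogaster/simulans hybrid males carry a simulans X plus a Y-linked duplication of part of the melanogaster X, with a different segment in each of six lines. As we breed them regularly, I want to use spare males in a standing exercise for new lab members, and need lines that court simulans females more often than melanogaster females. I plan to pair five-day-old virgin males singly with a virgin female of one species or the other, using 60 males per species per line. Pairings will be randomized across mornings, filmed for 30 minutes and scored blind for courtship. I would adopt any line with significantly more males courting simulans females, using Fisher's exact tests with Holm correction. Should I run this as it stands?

The first concern is whether enough usable males will be available, since some melanogaster X segments can harm or kill hybrids. These lines are already bred regularly, however, and hybrid sterility does not prevent courtship. The design needs 720 pairings, or 360 hours of individual footage, which is substantial but manageable with chambers filmed in parallel.

A duplication might make males generally sluggish, but each line is compared with itself across female species, so inactivity alone would not create a difference. Randomized mornings and blind scoring cover day effects and observer bias. The females may differ in pheromones, movement and receptivity, but those differences are part of what the exercise would demonstrate. A duplication-free control would be needed to attribute the bias to a segment, which is not the aim.

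Thirty minutes could be long enough for nearly every male to court either female at least once, concealing differences in latency or intensity. That would matter if a negative result were taken to mean no discrimination. Here the requirement is a line in which more males court simulans females, and a line that saturates this score is properly passed over.

With 60 males per group, the standard error of the difference is at most about nine percentage points. After Holm correction across six lines, differences of roughly 35 points should be detected reliably, while modest ones may be missed. Modest differences would make poor exercises for newcomers anyway. Selecting winners may somewhat exaggerate their effects, but the correction holds the chance of adopting any line with no real difference to 5% or less.

There is no guarantee that a line will qualify, but the screen measures the behaviour the exercise needs in the males that will be used. Run it as it stands.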